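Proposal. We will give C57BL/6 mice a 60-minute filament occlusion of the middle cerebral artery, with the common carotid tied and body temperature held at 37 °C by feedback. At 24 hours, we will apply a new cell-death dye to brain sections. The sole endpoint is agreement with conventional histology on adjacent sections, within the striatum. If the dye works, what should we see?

Review. Cooling under anaesthesia could prevent the injury, but your temperature control covers that.

More interesting is the tie, which interrupts a route serving two destinations. Such interventions can do a second, unintended job, as when replacing a bacterial kinase's tyrosines prevents their phosphorylation but probably also breaks a contact between subunits. Carotid closure can starve the posterior cerebral artery in these mice, adding hippocampal and thalamic infarcts and roughly doubling lesion volume. Laboratories disagree about this, so check posterior sections if you ever report volumes.

To mislead you, however, the extra injury must enter your endpoint. You are comparing two stains on the same piece of striatum, and dead tissue elsewhere cannot change whether they agree. Expect a working dye to mark the striatal infarct and spare the tissue that histology shows to be alive. Keep the tie and proceed as proposed.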